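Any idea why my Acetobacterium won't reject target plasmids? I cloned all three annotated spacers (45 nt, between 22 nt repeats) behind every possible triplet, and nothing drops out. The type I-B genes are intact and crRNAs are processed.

Your repeat boundaries are probably miscalled. Type I-B usually has repeats near 30 nt and spacers near 37, which matches your 67 nt period exactly. Your "spacers" would then include about eight repeat bases. Any on the 5' side separate your triplet from the real protospacer, so every target looks like self.

1. Align the array by eye, looking for shared bases at the spacer ends. One degenerate repeat can fool the software in such a short array.
2. Confirm boundaries and orientation from the crRNA 5' end, which normally carries eight repeat bases.
3. Reclone one corrected, leader-proximal spacer directly behind the randomized bases, ideally five, alongside a nontarget control.

If nothing drops out then, check cas3 and cas8 expression under your transformation conditions.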